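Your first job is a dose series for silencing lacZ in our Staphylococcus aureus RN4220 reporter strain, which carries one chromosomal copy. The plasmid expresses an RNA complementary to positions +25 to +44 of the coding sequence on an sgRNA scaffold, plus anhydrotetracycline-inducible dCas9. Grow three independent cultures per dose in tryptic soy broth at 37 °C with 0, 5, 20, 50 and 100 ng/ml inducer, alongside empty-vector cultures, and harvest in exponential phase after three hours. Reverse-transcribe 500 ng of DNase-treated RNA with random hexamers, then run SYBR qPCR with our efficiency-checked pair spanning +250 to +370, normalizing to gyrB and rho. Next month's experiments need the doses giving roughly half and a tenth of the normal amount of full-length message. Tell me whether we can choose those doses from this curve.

Your qPCR counts any template containing +250 to +370, so the issue is whether that stretch can stand in for full-length message. A guide complementary to the coding sequence pairs with the nontemplate strand, which is the orientation in which dCas9 blocks elongation well. Polymerase should stop near the start of the gene, and although random hexamers may copy the resulting short RNAs, those end about 200 bases before your amplicon and cannot contribute. Polymerases that get through could still stop further along, but I see no reason for that fraction to depend on dose, so it should cancel in the ratio.

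The guide could also pair with the message itself. If silencing worked mainly by blocking translation, RNA levels could understate it, but here you have a transcriptional roadblock, and message is the quantity you want anyway. Guide carried into the reverse transcription would bind well upstream of the amplicon and should not obstruct its copying. Nor does the plasmid's 20-base targeting sequence give your primers anything to amplify.

Could the denominator move instead? Anhydrotetracycline at 100 ng/ml or less is generally tolerated, and you are harvesting in exponential phase with two reference genes. Three hours also spans several doublings and many typical message lifetimes, so leftover RNA from before induction should not hide repression.

Antisense transcripts and residual chromosomal DNA would both give the same product as real message. Nothing you describe points to an opposing promoter, and you are treating with DNase. Still, a small DNA remnant would matter most at the tenfold knockdown, and it is cheap to exclude. At the other end, the inducible promoter may leak, so the uninduced culture is not necessarily normal. Your empty-vector cultures already provide the proper baseline and will expose any leak.

So yes, I am fairly confident you can choose the doses from this curve, provided the measured values bracket 0.5 and 0.1 relative to empty vector. Run it as designed, include reactions without reverse transcriptase for the most repressed samples, and use the chosen doses under the same growth and induction conditions next month.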